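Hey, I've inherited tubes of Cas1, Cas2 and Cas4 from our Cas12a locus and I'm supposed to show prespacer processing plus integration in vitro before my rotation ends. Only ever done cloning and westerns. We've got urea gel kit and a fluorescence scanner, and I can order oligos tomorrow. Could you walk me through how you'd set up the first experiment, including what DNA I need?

I'd follow a fluorescent prespacer as it gets shorter or longer. Add Cas4 first, because Cas1 from a Cas12a locus can block its trimming and leave you with no product.

1. Order a tailed prespacer with a duplex of about 22 bp and 15-nucleotide 3′ tails. Both tails should carry the complement of your Cas12a's PAM, just beyond the spacer-length boundary. Label one strand with 5′ FAM.
2. Also order a PAM-mutant version, a pre-trimmed version matching your array's spacer length with 4 to 5 nucleotide overhangs, and an unlabelled target duplex spanning about 60 bp of leader, one repeat and one spacer.
3. Anneal from 95 °C, cooling slowly.
4. Mix 10 µL reactions containing 5 µM Cas4 and 10 nM prespacer in 20 mM HEPES pH 7.5, 25 mM KCl, 10 mM MgCl2, 1 mM fresh DTT, 10% DMSO and 0.01% Tween 20. Incubate for 30 minutes at 18 °C, reducing the dose or time if Cas4 destroys the DNA.
5. Add 1 µM Cas1, 5 µM Cas2 and 150 nM target for 30 minutes at 30 °C.
6. Include no-protein, no-Cas4 and no-target controls, and pre-trimmed DNA without Cas4. Run an all-at-once reaction too, since your locus may differ.
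7. Stop with EDTA and proteinase K, add an equal volume of formamide, heat at 95 °C for five minutes, and scan a 12% urea gel. Skip xylene cyanol, which can obscure bands.

If nothing integrates, even pre-trimmed DNA, try 2 mM MnCl2 or 37 °C, or switch to a supercoiled plasmid target and detect junctions by PCR, which is much more sensitive. Sequence junctions before claiming correct PAM removal.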